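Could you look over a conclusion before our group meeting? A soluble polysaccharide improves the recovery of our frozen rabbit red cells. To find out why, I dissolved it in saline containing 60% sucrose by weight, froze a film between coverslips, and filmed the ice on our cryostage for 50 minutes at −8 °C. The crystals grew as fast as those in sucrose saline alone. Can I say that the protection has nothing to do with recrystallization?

Not yet, because your films lacked cells, and an additive that is inactive alone can inhibit recrystallization when cells are present. Film four sucrose samples: saline, polymer, washed cells, and polymer plus cells. Use the protective dose and your freezing cell density. At matched times, divide crystal size with polymer by size without it, separately for each pair. If, across three or more replicates, the ratio with cells is clearly below both one and the cell-free ratio, inhibition may contribute to protection. Evidence for this effect is narrow, so let those films decide.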